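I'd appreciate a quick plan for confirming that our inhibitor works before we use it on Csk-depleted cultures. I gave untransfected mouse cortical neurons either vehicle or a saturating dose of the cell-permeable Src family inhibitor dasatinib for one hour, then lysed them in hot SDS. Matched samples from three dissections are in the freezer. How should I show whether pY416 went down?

A hasty verdict that these lysates are unsuitable would waste good samples. Surface capture is useful when a change is restricted to kinase near the plasma membrane, as can happen with Csk depletion, and the remaining kinase obscures it. Dasatinib enters cells and inhibits internal pools too, so whole lysates should show its effect.

Run each treated sample beside its vehicle control. Probe for pY416 and total Src and Fyn within the linear range, normalize the phosphorylation signal to total kinase, and report the paired changes across dissections.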